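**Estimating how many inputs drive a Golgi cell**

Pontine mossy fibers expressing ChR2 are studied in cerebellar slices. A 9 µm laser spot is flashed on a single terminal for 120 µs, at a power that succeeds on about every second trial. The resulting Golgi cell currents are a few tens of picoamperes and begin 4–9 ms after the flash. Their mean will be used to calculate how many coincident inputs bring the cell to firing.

The long, wandering latency is the warning. Barely excited terminals can yield miniature-sized successes, around 40% of unitary size, which would inflate the input count.

For each terminal, raise pulse energy in steps of 80–100 trials each. Use the amplitude at the lowest energy where success size and failure rate are both flat and latency settles near 1–2 ms. Isolation comes from the small spot, so verify that a one-diameter displacement loses the response. Because this behavior is not found universally, confirm it from your own curves.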